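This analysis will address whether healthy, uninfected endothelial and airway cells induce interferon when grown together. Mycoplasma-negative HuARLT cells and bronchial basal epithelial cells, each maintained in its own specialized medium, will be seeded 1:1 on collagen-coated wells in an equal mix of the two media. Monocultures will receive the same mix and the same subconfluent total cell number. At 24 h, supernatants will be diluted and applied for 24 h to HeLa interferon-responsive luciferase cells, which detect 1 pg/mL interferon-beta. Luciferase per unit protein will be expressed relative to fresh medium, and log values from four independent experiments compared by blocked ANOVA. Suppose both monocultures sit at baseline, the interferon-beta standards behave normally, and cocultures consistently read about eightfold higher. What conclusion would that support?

I start with what this kind of reporter was built for, which is purified interferon and supernatants from stimulated or infected cells. It relies on the sample leaving the HeLa cells healthy and containing little else that drives the promoter. Could these specialized media, with their growth factors and hormones, break that assumption? They would have to cause an eightfold difference after dilution, yet both monocultures receive the same mix and sit at baseline. Matched cell numbers and protein normalization also make nutrient depletion or reporter growth poor explanations for an effect that large.

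I next wonder whether cells are dying in coculture and releasing nucleic acids that provoke interferon in their neighbours. Death caused by the mixed medium, collagen or seeding should also occur in the monocultures, where it produces no signal. I would need either substantial killing specific to the pairing or one cell type responding strongly to the other's ordinary debris. Neither is a cytotoxic immune cell, the cultures are subconfluent, and they spend only 24 hours together. Routine apoptosis and naked extracellular DNA are also generally weak interferon stimuli. I consider that explanation unlikely, and the negative mycoplasma tests remove the most obvious hidden microbial trigger.

The reporter measures biological activity, so it won't tell me which interferon is present or which cell made it. I don't need either detail to answer the question posed.

I would conclude that growing these uninfected HuARLT and bronchial basal cells together induces release of soluble interferon activity, most likely type I, that neither releases detectably alone. The eightfold figure describes the reporter response, and the standard curve can convert it to interferon-beta equivalents. Identifying the subtype, the producing cell and any need for direct contact would be follow-up work.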